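A mutant yeast colony can hold a perfectly rebuilt LEU2 gene and still fail to grow without leucine. Why is unknown. Geneticists who score DNA repair by such growth therefore miss repairs that sequencing would find, and may credit the wrong pathway. What generalizes is that the score depends on two things, the event and a later response, while only the first is of interest.

Exercise

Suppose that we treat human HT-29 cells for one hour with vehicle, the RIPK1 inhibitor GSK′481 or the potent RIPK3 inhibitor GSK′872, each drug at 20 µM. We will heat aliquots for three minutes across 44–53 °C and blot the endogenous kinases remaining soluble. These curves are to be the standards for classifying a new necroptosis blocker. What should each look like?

Solution

This measurement also has two requirements: the drug must bind, and the protein must then survive heating noticeably better. Meeting one does not guarantee the other, however potent the drug. Binding stands where the rebuilt gene stood, and extra soluble protein stands for growth. Any resulting error will make the new blocker seem to have fewer targets than it has.

Which drug is affected must be learned by experiment. GSK′481 moves RIPK1 to higher temperatures. The GSK′872 curve for RIPK3 overlaps with vehicle, although the drug binds and inhibits the purified kinase. This too is unexplained, and no mechanism shared with yeast is implied.

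A full answer therefore replaces the RIPK3 standard. Melt recombinant human kinase domain with SYPRO Orange, using 30 µM GSK′872 as the control and threefold dilutions of the blocker from 30 µM. Confirm by measuring ADP production with 10 nM RIPK3 and 10 µM ATP over four hours.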